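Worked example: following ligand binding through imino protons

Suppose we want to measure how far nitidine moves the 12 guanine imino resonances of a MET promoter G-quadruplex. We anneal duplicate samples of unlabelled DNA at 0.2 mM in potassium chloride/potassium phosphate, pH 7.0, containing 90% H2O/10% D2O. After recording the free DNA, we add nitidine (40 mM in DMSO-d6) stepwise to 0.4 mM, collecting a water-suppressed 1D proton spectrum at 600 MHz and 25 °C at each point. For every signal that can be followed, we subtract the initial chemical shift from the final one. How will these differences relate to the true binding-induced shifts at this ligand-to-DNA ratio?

Let's start with what an imino shift responds to: the hydrogen bonding and magnetic surroundings of a guanine N1 proton. Stacking a flat aromatic cation such as nitidine on an outer tetrad changes those surroundings through ring currents, typically moving nearby signals upfield by roughly tenths of a ppm. Nitidine has no protons in the imino region of about 10 to 12 ppm, so it adds no competing peaks.

What else changes as we titrate? We add DMSO, and going from a 40 mM stock to 0.4 mM leaves us with 1% by volume. If nitidine did not bind at all, we would see only the effect of that solvent on the DNA and the lock reference, together with a 1% dilution. We would expect essentially the same twelve peaks, displaced by roughly a hundredth of a ppm or less. The tetrad iminos are hydrogen bonded and largely sheltered, and so little DMSO should not refold a potassium-stabilised quadruplex. The solvent would need an effect about ten times larger to rival the main binding shifts.

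Could exchange mislead us? In fast exchange, each peak moves to the population-weighted average of its free and bound positions, which is the shift we want at this ratio. In intermediate exchange, some peaks broaden and may disappear, while in slow exchange separate bound peaks appear and need assigning. These behaviours would be visible during the stepwise titration. They could limit how many signals we can follow, but would not secretly distort those we can.

So the final-minus-initial differences should closely match the true binding-induced shifts at two ligands per DNA, with upfield movements coming out negative. We should avoid interpreting changes of around 0.01 ppm, and the values need not be those of fully saturated DNA, but the subtraction is sound as planned.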